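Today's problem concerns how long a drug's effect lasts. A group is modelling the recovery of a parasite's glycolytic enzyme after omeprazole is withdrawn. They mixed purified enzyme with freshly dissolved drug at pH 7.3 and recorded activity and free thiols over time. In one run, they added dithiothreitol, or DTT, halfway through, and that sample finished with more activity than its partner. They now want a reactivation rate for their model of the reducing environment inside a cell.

A quick answer would treat the higher endpoint as rescue and predict that the drug's effect soon wears off. Yet that sample would finish higher even if DTT had revived no enzyme at all, simply because it stopped further losses.

The cleavable disulfide you learned in gastric pharmacology comes from acid-activated drug. Without activation, omeprazole can leave a cysteine adduct that DTT cannot remove, probably a thioether at carbon 2 of the benzimidazole.

So begin by confirming the drug's pH history, and ideally run acid-activated drug alongside at the same final pH. Next, fit A(t) = A₀exp(−kt) at several excess drug concentrations. The slope of k against concentration gives the model its second-order inactivation constant.

Now comes the decisive step. Add 5 mM DTT to separate portions at roughly 75%, 50% and 20% activity, keeping one portion free of DTT. Compare each with its own activity at the moment of addition. Only an increase can supply a reactivation rate.

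Then count thiols before and after 15 minutes in 5 mM DTT. Spin out precipitate, desalt, remeasure protein and use Ellman's reagent in SDS. With a 1 cm path, divide ΔA412 by the product of 13,600 and the molar monomer concentration. If thiols and activity both return, a disulfide is likely. Thiols returning alone suggest lasting damage, and neither returning suggests a resistant adduct.

Finally, mutate cysteines to find which one matters, check folding by circular dichroism and assembly by size exclusion, and repeat the reduction in denaturant to expose any buried disulfide. Search tandem mass spectra of reduced protein for benzimidazole-only and two-ring adducts, calculating the shifts yourself. These checks matter because the bond assignment is indirect and may not extend to other proteins.

If nothing recovers, these data justify no reductive reactivation term. Recovery in the cell may instead depend on making new enzyme.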